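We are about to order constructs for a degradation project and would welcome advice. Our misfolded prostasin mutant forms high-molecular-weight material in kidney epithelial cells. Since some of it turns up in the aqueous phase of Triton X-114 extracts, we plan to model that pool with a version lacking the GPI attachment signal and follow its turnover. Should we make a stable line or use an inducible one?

Repartition your lysate after denaturing it, before ordering either construct. The aqueous pool may be anchored protein whose lipid is concealed by aggregation, in which case an anchorless version would model the wrong species.

Treat 120 µL of 2% Triton X-114 lysate with an equal volume of 6 M guanidine hydrochloride for 45 minutes at room temperature. Dilute with 150 µL of 2% and 1,000 µL of 0.1% detergent in PBS, then separate at 37°C. Remove the aqueous phase thoroughly, because its roughly 0.5 M guanidine can keep the anchor-cleaving enzyme PIPLC from working. Chill the detergent phase with 550 µL of 0.1% buffer. Run matched tubes with and without 8 U PIPLC for 2.5 hours at room temperature, reseparate, and blot beside native fractions.

If guanidine shifts the aqueous pool into detergent and PIPLC depletes it there, keep the attachment signal in your construct. If the pool stays aqueous, your anchorless model becomes more plausible. This test is qualitative and not widely validated, so confirm that an endogenous anchored protein responds in the same tubes.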